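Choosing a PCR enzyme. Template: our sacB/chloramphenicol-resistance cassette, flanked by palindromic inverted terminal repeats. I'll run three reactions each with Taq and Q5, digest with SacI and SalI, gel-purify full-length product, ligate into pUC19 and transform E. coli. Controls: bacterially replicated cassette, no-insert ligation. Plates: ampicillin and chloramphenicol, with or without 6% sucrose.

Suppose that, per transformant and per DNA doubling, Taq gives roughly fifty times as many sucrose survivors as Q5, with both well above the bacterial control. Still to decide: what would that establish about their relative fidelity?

I'm counting cassettes that still confer chloramphenicol resistance but have lost sacB function, so I need to know whether that tracks polymerase errors proportionally.

My first thought is the palindromic repeats, since hairpins can stall a polymerase or cause deletions. But they lie outside the reporter. Stalling mainly costs yield, substantially truncated products are removed on the gel, and a small change within a repeat leaves sacB working. To produce a fiftyfold gap, the repeats would have to cause many enzyme-specific mutations within sacB in full-length molecules, and I see no good reason for that. Any instability they cause in E. coli should also appear in the bacterial control, which both enzymes clearly exceed.

Next I wonder about saturation. The sacB gene is about 1.4 kb, so I'll assume roughly 300 bases' worth of inactivating targets. With Taq making roughly 2 to 10 errors per 100,000 bases per doubling, that gives 0.006 to 0.03 inactivating hits per doubling. Over twenty doublings I get 0.12 to 0.6 hits per molecule, or about 11 to 45 percent mutant clones. Multiple hits therefore hide roughly 5 to 25 percent of Taq's inactivating errors, which could turn fiftyfold into perhaps 65-fold. I can correct that using −ln(1 − f), where f is the mutant fraction, before dividing by doublings. Q5 would sit at roughly 0.2 to 0.9 percent, readily countable among several thousand transformants. Using actual doublings already allows for different efficiencies and plateaus.

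I would take the result as showing that Q5 copies this reporter with roughly fifty times the fidelity of Taq under these conditions, measured as sacB-inactivating errors per doubling. Q5 amplification still adds detectable errors above bacterial replication. The assay doesn't measure accuracy within the repeats themselves, but for accurate copying of the cassette I would choose Q5.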